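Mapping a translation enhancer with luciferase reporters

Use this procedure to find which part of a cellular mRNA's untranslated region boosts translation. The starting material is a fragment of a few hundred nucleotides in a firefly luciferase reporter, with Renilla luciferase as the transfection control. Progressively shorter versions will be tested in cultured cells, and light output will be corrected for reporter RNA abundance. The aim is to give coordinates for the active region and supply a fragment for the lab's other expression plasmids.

1. Predict the fragment's secondary structure before ordering primers. You need to know where each hairpin begins and ends to place cuts that remove it completely.

2. Trim from each end separately, keeping the cloning site constant. Run replicates alongside the full fragment and a reporter without it, since these define full and absent activity.

3. When a truncation loses activity, make two or three deeper ones, including one that removes the entire adjacent predicted structure. This step matters most. It is tempting to stop after several failures in a row, but in a retroviral RNA stability element in chicken cells, successive 3' cuts reduce activity and deeper cuts that take off a whole hairpin restore it. Stopping early there leaves the boundary about 150 nt too far out. Whether translation enhancers behave this way is an open question, which these few plasmids test for yours.

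4. If activity comes back, move the boundary in to the shortest active construct. A fragment that works without a stretch of RNA does not need it at that site, whatever made the longer fragments fail.

5. If activity stays low, take the last active construct as the working boundary. Try a scrambled replacement of equal length before describing the deleted sequence as required, because a deletion also alters spacing and creates a new junction.

6. Combine the 5' and 3' trims and assay the resulting core against both controls. Each trim has so far been tested only with the other end intact.

7. Record the reporter and insertion site with the coordinates. The core of that retroviral element works in its native position yet fails at an upstream one where the full element works, so position is worth checking here too.

Report the shortest active fragment for this reporter. For other plasmids, supply the enhancer with its flanks, and shorten it only after testing it there.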